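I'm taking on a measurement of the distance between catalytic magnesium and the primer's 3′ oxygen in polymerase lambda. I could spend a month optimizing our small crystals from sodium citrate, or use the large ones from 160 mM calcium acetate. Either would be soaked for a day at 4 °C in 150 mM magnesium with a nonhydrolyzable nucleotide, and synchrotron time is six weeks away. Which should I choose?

Most people would worry about the primer being extended during the soak, but this nucleotide can't react. What concerns me is that one route needs a bound competitor to leave completely before I measure its successor. Diffraction averages over all the molecules, so any that keep the competitor contribute its geometry to my number. A large excess of the replacement doesn't prove that the change is complete.

With the large crystals, that competitor is calcium, in the very site I'm measuring. Lambda's catalytic site A can stay about 70-80% calcium after such a soak. The figure comes from a single crystal form and has no established explanation, but the consequence is clear. Calcium sits 2.3-2.5 Å from oxygen and magnesium about 2.1 Å, so I'd probably report too long a distance.

I couldn't rescue the assignment by pointing to site B, which can become wholly magnesium while A doesn't. A control with reactive nucleotide wouldn't help either, since product collects all day and occupancy describes the instant of freezing.

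I'll spend the month on the calcium-free crystals, and check their geometry, because A could also hold sodium or be empty. If I have to fall back on the large ones, I'll first refine A as 0.7 calcium and 0.3 magnesium, with a total of at most one and loose distance restraints, and calculate an anomalous map. Unless those checks verify exchange, I'll report the distance as belonging to a mixed site.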